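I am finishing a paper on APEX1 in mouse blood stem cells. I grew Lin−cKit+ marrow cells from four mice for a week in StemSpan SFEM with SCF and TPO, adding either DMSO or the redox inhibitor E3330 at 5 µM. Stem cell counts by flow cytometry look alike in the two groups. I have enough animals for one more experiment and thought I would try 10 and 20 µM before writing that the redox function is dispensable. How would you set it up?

Spend those animals on repeating the treatment in polyvinyl alcohol (PVA) medium. SFEM contains albumin, and cells grown in it differentiate and release inflammatory cytokines. These may substitute for the basal interferon signaling that APEX1 supports, so even a high dose can look harmless. PVA keeps that background low.

1. Divide each mouse's cells between DMSO and inhibitor in both SFEM and PVA medium. Make the latter from F-12, 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO.
2. Plate 100,000 cells/ml on fibronectin at 5% oxygen. Replace two-thirds of the medium, including drug, every two to three days.
3. Titrate E3330 around 5 µM in PVA to find the lowest effective dose, and confirm with APX2009 near 2 µM. Include an APEX1 nuclease inhibitor, which should impair expansion in both media.
4. Measure lineage-positive cells and supernatant CCL5, IL-1β and IFN-β to confirm that the environments differ.
5. Count absolute Lin−Sca-1+cKit+CD150+CD48− cells on days 3 and 7, because their percentage can rise as their number falls.
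6. For each mouse and medium, calculate R = inhibitor count / DMSO count. Test log(R in PVA) − log(R in SFEM) against zero. A negative value means stronger inhibition in PVA.
7. Add 160 ng/ml IFN-γ to PVA wells with and without drug. Normalize each to its own cytokine-free control and look for a benefit confined to inhibited cells. Add EPCR+CD34− gating, since interferon induces Sca-1.
8. Measure interferon-response genes in both media. If they fall only in PVA, measure free drug or target engagement, because albumin might be binding E3330.

Cytokine compensation is less well established than the medium effect itself, and any rescue may be partial. Name the medium in your conclusion, and transplant the cells before making a claim about function.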